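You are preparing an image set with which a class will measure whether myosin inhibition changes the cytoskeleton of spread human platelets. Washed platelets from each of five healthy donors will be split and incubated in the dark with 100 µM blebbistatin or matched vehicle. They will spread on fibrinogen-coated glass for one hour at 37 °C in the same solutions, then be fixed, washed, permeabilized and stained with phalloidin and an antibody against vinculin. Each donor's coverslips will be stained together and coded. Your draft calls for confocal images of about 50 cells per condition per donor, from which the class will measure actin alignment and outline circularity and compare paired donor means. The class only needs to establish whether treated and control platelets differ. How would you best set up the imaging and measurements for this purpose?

A spread platelet is only several micrometers across, and a confocal microscope resolves about a quarter of a micrometer. I will not see individual actin filaments, but I can see the major bundles and the cell outline. Myosin helps organize those bundles and tension the edge, so both measurements are reasonable places to look for an effect. Super-resolution might explain a difference in finer detail, at a cost in cell numbers that this class has no reason to pay.

Blebbistatin is inactivated by blue light and becomes toxic under it, but these cells are incubated in the dark and fixed before imaging. It is also fluorescent and poorly soluble at 100 µM, so deposits could add bright spots that lower an alignment score or distort an outline in treated cells alone. Washing and permeabilization should remove most of it, and its mainly green emission is easy to avoid through my choice of dye.

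Could the scores shift with brightness while the structure stayed the same? Dim images give noisier orientations and more ragged boundaries. Staining each donor's coverslips together limits that difference, and coding keeps me from favoring attractive cells in one group. A drug effect on spreading could also change circularity, but that would still be a real difference between treated and control platelets, which is all the class must establish.

Fifty cells should give a reasonably stable mean for each condition, and pairing removes much of the variation between people. The sample size remains five donors, so a large, consistent change should emerge while a subtle one may not. An unchanged score would not show that myosin had no effect.

I am fairly confident that the draft is adequate, so I will keep confocal imaging, both measurements and the paired donor comparison. I will use far-red phalloidin and image isolated cells at the adhesion plane with a high-aperture oil objective and pixels near 80 nm, holding acquisition settings and analysis rules constant across each donor's pair.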